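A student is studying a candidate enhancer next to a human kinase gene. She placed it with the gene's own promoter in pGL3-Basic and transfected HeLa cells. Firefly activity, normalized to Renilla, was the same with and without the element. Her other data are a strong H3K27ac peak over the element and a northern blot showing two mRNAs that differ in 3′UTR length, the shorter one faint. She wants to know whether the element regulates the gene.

**1. Most people would first try a larger enhancer fragment. Why might that fail too?**

The vector would still carry the SV40 late polyadenylation site, which processes nearly every transcript. An enhancer can increase mature mRNA by improving cleavage at a weak site, and SV40 leaves no room for improvement. The faint short isoform suggests that this gene's proximal site is weak.

**2. What should she build and calculate?**

She should remake both plasmids with SV40's site completely replaced by about 100 base pairs spanning the proximal site and its processing elements, then transfect all four in equimolar amounts. The enhancer's fold effect with SV40 estimates transcription. Its fold effect with the proximal site is net output. Dividing the second by the first estimates processing.

**3. What can she conclude?**

So far, she has detected no transcriptional enhancement and has not tested processing. Few enhancers are known to affect cleavage, so any gain needs checking. She should look for reduced read-through by RT-qPCR, then delete the element and measure endogenous isoforms alongside total mRNA, in resting and stimulated cells.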